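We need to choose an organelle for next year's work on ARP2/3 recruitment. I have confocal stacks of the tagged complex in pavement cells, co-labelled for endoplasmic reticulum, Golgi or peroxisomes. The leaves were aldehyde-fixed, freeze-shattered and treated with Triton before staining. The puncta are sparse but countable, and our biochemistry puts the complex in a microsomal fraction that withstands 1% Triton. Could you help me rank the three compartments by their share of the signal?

Restain before you rank anything. Sparse puncta may be what remains after Triton has extracted ARP2/3, which can happen in aldehyde-fixed leaves even when the microsomal complex holds firm. If compartments lose it unequally, you could spend the year on the wrong one.

The change that matters is early crosslinking with MBS. Simply using a gentler detergent such as saponin has not been shown to work. Dilute MBS freshly from dry DMSO into 100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂ and 0.05% Triton, pH 6.9. Bathe the tissue in 400 µM for 20 minutes at room temperature. Follow with an hour in 200 µM plus 2% formaldehyde and 0.5% glutaraldehyde. After washing and shattering, permeabilize in 0.1% Triton for an hour, quench with glycine and stain.

This remedy has little documentation, so check it against leaves without MBS and untagged plants, using actin to confirm antibody entry. Then divide the background-corrected signal on each compartment by the cell total, and compare with chance overlap. Verify organelle shapes in living cells before committing.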